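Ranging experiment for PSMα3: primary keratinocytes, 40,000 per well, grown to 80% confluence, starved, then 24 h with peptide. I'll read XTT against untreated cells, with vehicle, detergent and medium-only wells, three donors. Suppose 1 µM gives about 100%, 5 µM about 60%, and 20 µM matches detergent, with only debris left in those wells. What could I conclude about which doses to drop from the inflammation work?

Drop 20 µM, and keep 1 µM as the non-cytotoxic working dose. Leave 5 µM out of any comparison meant to show inflammation without cell damage, although it could stay as a labelled, partly cytotoxic condition.

XTT measures reducing activity, so could the peptide simply be slowing the metabolism of living cells? That would require intact cells in the low-signal wells. At 20 µM there is only debris and the reading matches detergent, so those cells have lysed, as expected with a membrane-disrupting peptide. They would yield little usable RNA, and their medium would contain spilled contents such as preformed IL-1α.

At 5 µM, the 40% drop need not mean that exactly 40% of the cells died. However, it lies only fourfold below complete lysis, so partial killing is the natural reading, and cells that impaired would be unsuitable as a healthy condition anyway. At 1 µM, the signal matches untreated cells after a full 24 hours. The inflammation series can therefore run at 1 µM and below, using the same cell density and medium.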